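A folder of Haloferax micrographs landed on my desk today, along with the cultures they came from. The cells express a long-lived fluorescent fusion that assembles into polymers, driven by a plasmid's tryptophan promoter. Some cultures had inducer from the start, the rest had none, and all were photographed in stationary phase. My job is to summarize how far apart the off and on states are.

The share of cells with foci says little about protein amount, probably because very little polymerizing protein makes a visible spot. Stationary cells leak enough that off and on can look equally spotty. The real contrast should be several small spots versus a single focus about ten times brighter.

So I'll first confirm that the images share settings and aren't saturated. Then I'll record each spot's size and intensity and the number per cell, keeping rings apart. For whole cells, I'll plot mean pixel value minus background on a log scale against a plasmid-free control.

I also need to see what clears. I'll dilute into fresh medium, maintain each condition, and look at 0, 6, 12 and 18 hours. Uninduced spots should be gone by about 12, giving me a better off state. Even modest continuous induction can leave bright foci that stay put. I'd read those as likely aggregates and cut the dose or duration.

That interpretation lacks biochemical proof, and the numbers come from just one fusion, so I'll report the ratio I actually measure.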